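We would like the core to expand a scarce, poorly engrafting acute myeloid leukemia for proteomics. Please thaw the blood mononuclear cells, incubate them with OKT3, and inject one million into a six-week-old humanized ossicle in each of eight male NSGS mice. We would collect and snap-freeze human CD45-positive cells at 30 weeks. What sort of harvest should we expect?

It could be early and largely the wrong cells. Your protocol flags contaminants for removal, then puts them somewhere removal may be inefficient. Blood probably clears antibody-coated cells better than a niche does, although that is unproven. Surviving T cells could overtake this slow leukemia and cause graft-versus-host disease. They also carry CD45, so you might end up profiling lymphocytes.

OKT3 alone can fail after ossicle injection while working intravenously. Not every lab sees this, so we would check blood monthly for human CD3, treating 1% as expansion.

We suggest the tail vein, which seeds ossicles about as well with no irradiation. We would keep your cell dose, add 1 µg OKT3 per million cells for 15–30 minutes, and inject without washing. Engraftment isn't guaranteed, but at harvest we would sort CD33-positive, CD3-negative cells from each ossicle and confirm the patient's mutations.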